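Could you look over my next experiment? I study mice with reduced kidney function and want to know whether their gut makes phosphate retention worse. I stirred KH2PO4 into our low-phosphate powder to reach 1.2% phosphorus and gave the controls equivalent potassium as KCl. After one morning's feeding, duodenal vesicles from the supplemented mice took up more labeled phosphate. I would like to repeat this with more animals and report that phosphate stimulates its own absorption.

Change the design before enlarging it. KH2PO4 delivers acid along with phosphate, whereas KCl covers only the potassium. Prepare another high-phosphate feed from roughly three moles of dibasic salt per two of monobasic, aiming for pH 7.2. Slurry each feed identically in water, bring the new feed and control to the same pH, and balance cations. Then run both beside your original recipe. The rise may disappear once pH is matched, although laboratories disagree and acid is not a proven cause, so test it yourself. Meanwhile, report an effect of the KH2PO4 diet.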